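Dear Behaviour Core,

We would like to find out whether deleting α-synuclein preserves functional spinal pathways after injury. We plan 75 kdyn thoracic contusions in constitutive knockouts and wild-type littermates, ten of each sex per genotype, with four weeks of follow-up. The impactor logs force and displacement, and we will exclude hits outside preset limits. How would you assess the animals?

Dear colleagues,

Unequal injuries are most people's first concern, but your impactor limits deal with that. We would look harder at using performance to infer preservation when the manipulation can affect performance by another route. If something required to produce a signal falters, a benefit can appear as its opposite. Cell biologists meet this with MG132, which blocks protein destruction yet can lower an introduced protein after long, strong treatment. Its messenger RNA falls, and nobody knows why.

Your signal would be stepping, and its vulnerable ingredient is dopamine release. These knockouts can score about two points worse on the Basso Mouse Scale despite better axon sparing and normal activity, probably because injury makes walking more reliant on dopamine. Routine scoring could persuade you that the deletion destroys pathways.

We suggest using a dopaminergic drug deliberately. Build the recovery curve from drug-free scores, but on days 7 and 14 follow the scoring with SKF-81297, a direct D1/D5 agonist, at 1 mg/kg intraperitoneally in both genotypes. Our blinded raters will rescore at 15 minutes and record ten minutes of movement with and without drug. The supporting evidence is slim, so please add randomised vehicle groups. A short-lived gain specific to knockouts, without extra activity, would suggest preserved pathways that lack drive. Count axons afterwards to judge protection, analysing the sexes separately.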